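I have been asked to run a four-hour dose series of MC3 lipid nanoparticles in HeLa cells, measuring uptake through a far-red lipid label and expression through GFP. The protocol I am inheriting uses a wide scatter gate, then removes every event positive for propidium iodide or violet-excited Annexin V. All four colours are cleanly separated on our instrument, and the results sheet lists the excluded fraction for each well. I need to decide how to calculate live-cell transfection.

I should keep the inherited live gate and calculate transfection within it. My concern with an early LNP harvest would be the membrane-damaged cells that appear at low forward scatter. They hold nearly as much particle label as the rest but make practically no detectable GFP at four hours. With a wide gate and eFluor 450 alone, about half of them would pass as live, and I could mistake them for healthy cells that had yet to express.

This protocol, though, removes anything stained by propidium iodide (PI) or Annexin V. Together those label the whole low-scatter population, and the results sheet already keeps the damage visible. My run will go as follows.

1. I will prepare the dose series, untreated wells and single-colour controls, and harvest all wells in the same way at four hours.
2. I will resuspend the unfixed cells in 100 µL of binding buffer containing 5 µg/mL PI and Annexin V at our titrated dilution, with 1:200 as a workable starting point.
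3. After 15–30 minutes at room temperature in the dark, I will add 400 µL of buffer and acquire without washing.
4. I will exclude debris and doublets, leaving the scatter gate wide so that damaged cells contribute to the total.
5. I will record the percentage of single cells positive for either stain at each dose.
6. Among double-negative cells, I will measure median particle fluorescence and the percentage above the GFP threshold set on untreated cells.

Since the colours are well separated, I have no need for parallel wells with unlabelled particles. I will report GFP-positive double-negative cells as a percentage of all double-negative cells, put the excluded fraction beside it, and leave the protocol unchanged.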